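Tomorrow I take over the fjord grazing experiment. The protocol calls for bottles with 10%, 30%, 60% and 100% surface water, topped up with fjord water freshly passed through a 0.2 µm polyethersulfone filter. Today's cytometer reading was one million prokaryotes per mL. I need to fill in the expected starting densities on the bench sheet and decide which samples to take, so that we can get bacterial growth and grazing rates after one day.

My diluent will bring cells of its own. About a tenth commonly pass, roughly 9-15% with polyethersulfone, and they are smaller and taxonomically different from those retained. For whole-water fraction D, I'll pencil in one million × [D + (1 − D) × 0.12]. That puts the 10% bottle near 210,000 per mL, double the nominal figure, which would inflate both rates if used. Passage varies with membrane and water, so I'll count the filtrate too, including dim cells. I'll sample every bottle at time zero and calculate ln(Nₜ/N₀)/t from those counts.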